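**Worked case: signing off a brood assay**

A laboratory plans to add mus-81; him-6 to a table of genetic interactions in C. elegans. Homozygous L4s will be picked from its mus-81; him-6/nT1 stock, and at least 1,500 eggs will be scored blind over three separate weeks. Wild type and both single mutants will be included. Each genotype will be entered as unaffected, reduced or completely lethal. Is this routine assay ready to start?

It helps to list what changes between repeats and what never does. Here the week and the individual animals change, but the way of making those animals does not. Repetition averages out errors only in the things that vary. A fixed part of the preparation, even one discarded before measurement, can bias every repeat equally and leave the data looking excellent.

The fixed part in this assay is the nT1 stock. The likely outcome is three weeks of perfect agreement that nothing hatches, and an entry of "completely lethal" where "reduced" is better supported.

The plan needs changing, because a balancer can influence the measured viability of homozygotes that did not inherit it. This double mutant, like slx-1; him-6, gives 0% from him-6/nT1 but about 15–20% when the chromosome I mutation is balanced over hT2. Why is not known, and background differences have not been entirely ruled out.

Construct mus-81/hT2; him-6 after at least four outcrosses, and assay the non-green L4 offspring of green mothers. Judge the interaction against the roughly 36% predicted from the single mutants. Some zeros are reproducible, as with slx-4; him-6, but reserve "completely lethal" for genotypes that also give nothing through a second balancer or from unbalanced heterozygotes. If routes disagree, list both, and favour the one backed by propagation and a second allele.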